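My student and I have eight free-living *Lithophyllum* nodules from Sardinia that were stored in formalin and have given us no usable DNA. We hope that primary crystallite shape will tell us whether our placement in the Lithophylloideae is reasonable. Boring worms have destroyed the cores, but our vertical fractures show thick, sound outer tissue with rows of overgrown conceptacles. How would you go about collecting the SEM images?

Score the crystallites in the secondary hypothallus that grew over those conceptacles. It stands in for the basal hypothallus, which you have probably lost with the cores. The thick perithallus around it often shows ragged or granular crystallites and could lead you to the wrong type.

At low magnification, pick a buried roof and find the prostrate cells above it, near the pore canal. Zoom in where two of their filaments touch. You want the outermost wall layer, lying parallel to the membrane, so leave out the radial secondary rods and the granules lining the cell. Search face-on patches for thin rhomboids roughly 0.3–0.4 µm wide, confirm them in several cells, and label each score by tissue. Together with radial secondary rods, they would support your subfamily placement, though not a species name.

If a nodule has no hypothallus, try epithallial and meristem side walls, and report "undetermined" if these offer only irregular grains. Experience with this approach is limited and differs among labs, so try it on a borrowed, sequenced specimen too.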